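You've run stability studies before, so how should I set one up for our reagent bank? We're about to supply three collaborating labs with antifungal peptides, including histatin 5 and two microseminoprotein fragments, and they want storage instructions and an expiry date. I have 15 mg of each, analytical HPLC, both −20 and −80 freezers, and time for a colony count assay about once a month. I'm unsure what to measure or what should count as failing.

I'd run a 12-month study on dry, single-use aliquots, using HPLC as the main measure and killing as confirmation. Dispense 100 µg portions from solution into low-binding tubes, lyophilise, and seal with desiccant. Reserve about 4 mg of each peptide for the study, with −80 °C as the reference and −20 °C as the receiving labs' storage condition.

Run HPLC on three vials initially and two per temperature at 1, 3, 6, 9 and 12 months. Record both purity and absolute peak area, since adsorption can remove peptide without changing purity. Also test a week dry at 37 °C for shipping, and reconstituted stock after a week at 4 °C, a month frozen and three thaws. Get masses for new peaks, watching for oxidation if the fragments contain cysteine or methionine.

Set limits beforehand. I'd fail content below 90% of initial, a purity drop above three percentage points, or incomplete dissolution. For potency, fail a confirmed shift of more than twofold in the concentration giving 50% killing. Rotate one peptide through each monthly assay, running a dilution series beside its −80 °C reference.

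Microseminoprotein fragments can reversibly lose activity even at −20 °C, probably by binding trace calcium, which HPLC would miss. From the start, assay those two in low-salt pH 4 buffer with and without equimolar EDTA, beside an EDTA-only control. Fail their potency only if they still fail with EDTA, trying a twofold excess with its own control before discarding.

Tell the labs to store vials dry at −20 °C or colder and warm them before opening. Give a provisional six-month retest date, extended as data arrive. Send your assay buffer recipe too, because extra salt can make good histatin 5 look dead. Include the EDTA check for the fragments, and label lots that need it.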